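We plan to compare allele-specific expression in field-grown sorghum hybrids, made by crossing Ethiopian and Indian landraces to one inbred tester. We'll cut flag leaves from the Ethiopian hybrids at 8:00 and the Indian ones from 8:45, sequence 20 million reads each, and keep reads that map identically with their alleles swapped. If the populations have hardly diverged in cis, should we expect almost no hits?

Mapping bias is the usual worry, but your allele swap addresses that. I'd look instead at your reliance on a ratio to remove a condition that differs between groups. That succeeds only when top and bottom respond in proportion. On a vibrating quartz sensor, tethered particles change both energy loss and frequency, but along different curves, so the quotient still depends on how many have bound.

Your two signals are the landrace and tester alleles, and your uneven condition is the time of morning. Wherever their ratio drifts, up or down, you'll read the drift as divergence.

So you could get many hits. In field maize, more genes can shift in allelic ratio across 90 minutes of collection than differ between populations, probably because alleles respond unequally to light, temperature or the clock. For sorghum that's a suspicion, which you can test. Alternate Ethiopian and Indian plants, record order and position, fit order alongside population, and count the genes responding to each. If you keep the present timetable, report any differences as confounded.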